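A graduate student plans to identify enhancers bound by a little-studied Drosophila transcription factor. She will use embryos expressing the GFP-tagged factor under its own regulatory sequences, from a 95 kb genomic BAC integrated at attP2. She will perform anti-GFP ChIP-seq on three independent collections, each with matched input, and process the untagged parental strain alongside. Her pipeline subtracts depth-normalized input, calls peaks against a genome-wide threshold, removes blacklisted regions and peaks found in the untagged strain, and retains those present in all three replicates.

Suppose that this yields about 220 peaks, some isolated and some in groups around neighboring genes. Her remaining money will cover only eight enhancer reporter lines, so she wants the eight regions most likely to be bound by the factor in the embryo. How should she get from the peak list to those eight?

The tempting move is to sort the 220 peaks by height and take the top eight, and the controls seem to justify it. Three collections make chance peaks unlikely, the blacklist removes familiar mapping artifacts, and the untagged strain reveals what the antibody pulls down without GFP. Native regulatory sequences also reduce the risk of binding in the wrong tissues.

However, the BAC supplies DNA as well as a tagged protein. Its 95 kb probably includes several neighboring genes, and it is sheared, precipitated and sequenced with the rest of the chromatin. Although it sits at attP2, its reads align to the original locus. If the embryos are homozygous for the insertion and keep both native copies, that interval has four copies where most of the genome has two.

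The input contains those extra copies too, but subtraction does not cancel them. Imagine a weak site giving 15 units in the ChIP and 10 in the input, a difference of 5. Doubling the DNA gives 30 and 20, a difference of 10, although enrichment is still only 1.5-fold. Weak binding, or the mild background typical of open chromatin, can now cross a genome-wide threshold. It would do so in every replicate, while the untagged strain, lacking the BAC, could stay below the threshold and fail to flag it.

This makes the groups of peaks around neighboring genes worth a second look. Real enhancers often cluster, and factors often regulate their own genes, so grouping alone condemns nothing. The extra copies also cannot explain groups elsewhere in the genome. But we can be fairly sure that subtracted scores inside the BAC interval are inflated, even though we cannot tell from the description how many would reach her top eight.

Dividing by input cancels copy number, and she can do it with the data she already has. She should rerank the peaks by fold enrichment over matched local input, requiring enough input reads for a stable ratio. She should also mark the BAC's coordinates and keep a peak there only if its ratio clearly exceeds the untagged strain's. The eight distinct regions with the strongest enrichment across all three collections should then become her reporters.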